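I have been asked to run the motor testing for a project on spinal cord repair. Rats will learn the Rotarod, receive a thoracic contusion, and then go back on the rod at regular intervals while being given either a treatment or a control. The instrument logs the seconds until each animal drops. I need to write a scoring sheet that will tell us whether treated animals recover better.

The usual rule gives 0 s to any rat that comes straight off, which confuses refusal with inability. Despite training, perhaps a third to a half may not try, adding noise and shrinking group differences. I will define an attempt beforehand as forepaw grasping with effort, and have it recorded blind, separately from latency. Trying without managing support scores zero. Refusal that persists through two retries stays blank. Since refusal could reflect impairment, I will also report its frequency and reanalyse with refusals as zeros. This criterion is unvalidated, so a second blinded rater will check videos.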